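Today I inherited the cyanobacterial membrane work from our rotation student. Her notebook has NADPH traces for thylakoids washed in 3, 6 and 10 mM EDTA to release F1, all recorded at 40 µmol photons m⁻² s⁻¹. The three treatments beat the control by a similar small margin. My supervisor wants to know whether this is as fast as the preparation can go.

I doubt this ceiling is real. EDTA pulls off phycobilisomes as well as F1, and in such weak light, poorer harvesting offsets better uncoupling. I will strip at 10 mM, wash into 10 mM MgCl₂, and incubate both stripped and control membranes with purified phycobilisomes for 20 minutes in darkness. Then I will pellet and assay them, increasing the antenna supply until rates level off. That could turn a gain of about a third into a doubling, which I will check against reconstituted, unstripped membranes with 2 mM ADP and 5 µM FCCP.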